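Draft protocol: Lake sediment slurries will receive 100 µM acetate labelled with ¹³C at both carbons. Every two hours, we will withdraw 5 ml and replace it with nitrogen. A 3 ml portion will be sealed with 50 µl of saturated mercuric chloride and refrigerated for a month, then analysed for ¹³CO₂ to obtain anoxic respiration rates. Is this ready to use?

Comments: Drawing in oxygen is the obvious concern, but the nitrogen replacement covers it.

My concern is the month that reactive material spends together. Chemistry that hasn't been fully arrested continues, even when chilled. Concentrated oxyhaemoglobin can lose its binding to a partner protein during one cold night, probably through oxidants that it generates itself.

Here, surviving cells could respire spare acetate, lowering the fitted rate if early vials gain ¹³CO₂ and raising it if late ones do. Even this much mercuric chloride can fail in seagrass sediment. For lake mud that is only a suspicion, so add these steps.

1. Add label to poisoned slurry water and compare immediate and month-old vials. Improve fixation or shorten storage if excess ¹³C rises.
2. Freeze the spare 2 ml immediately, unpoisoned, at −20 °C at every time point, including zero.
3. Measure the labelled acetate remaining in it.
4. Exclude and report vials whose excess ¹³C is more than twice the labelled acetate lost, allowing for combined measurement error.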